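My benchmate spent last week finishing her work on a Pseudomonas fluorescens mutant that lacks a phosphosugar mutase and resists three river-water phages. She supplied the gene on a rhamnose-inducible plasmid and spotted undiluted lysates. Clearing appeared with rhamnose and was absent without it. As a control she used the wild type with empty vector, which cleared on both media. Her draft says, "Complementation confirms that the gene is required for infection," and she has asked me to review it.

The conclusion needs one more strain, the mutant carrying empty vector. Adding rhamnose changed the available sugar as well as expression, and a sugar can suppress a defect in sugar metabolism. Her wild-type control was sensitive already, so it could never show this. The evidence for such rescue is narrow, and only plating will tell whether it occurs in her strain. Neither a pathway diagram nor a negative bulk polysaccharide assay would settle it.

She should spot dilution series of all three phages on the wild type, empty-vector mutant and complemented mutant, with and without rhamnose. For each, she should divide the titer by the wild-type titer on that medium.

The empty-vector mutant on rhamnose decides the reading. Continued resistance there supports her claim. Partial recovery leaves the gene only the additional gain. Recovery equal to that of the complemented strain calls for a native promoter or non-sugar inducer.

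Meanwhile, her draft should say, "Susceptibility returned in the plasmid-carrying mutant with rhamnose; an effect of rhamnose itself has not been excluded."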